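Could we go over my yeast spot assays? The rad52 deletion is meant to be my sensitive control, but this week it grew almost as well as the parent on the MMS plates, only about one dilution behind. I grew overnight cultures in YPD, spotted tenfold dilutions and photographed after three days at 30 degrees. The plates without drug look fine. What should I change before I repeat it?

Make fresh MMS plates first, because weak drug is the likeliest cause. MMS breaks down in water, faster when hot, so stored plates or addition to hot agar can leave too little to kill even rad52. The deletion also grows somewhat slowly anyway, so one dilution of difference may mean almost no drug effect.

Cool the YPD agar to about 55°C, add MMS in the fume hood, mix well and use the plates within a day. Pour 0.005%, 0.01% and 0.02% by volume, plus drug-free plates from the same batch. At 0.01 to 0.02%, rad52 should be several dilutions behind or absent while the parent still grows. If the bottle is old or has been opened often, borrow a newer one.

The next possibility is a mixed or mislabelled strain. About 10% parent in the rad52 culture would give exactly a one-dilution lag, and the faster parent gains ground overnight. Look at your photographs: fewer but full-sized colonies on MMS suggest a mixture, whereas uniformly smaller ones suggest a weak dose. Restreak from the freezer onto selection for the deletion marker and start from single colonies.

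Unequal loading is unlikely given your drug-free plates, but match cultures to an OD600 of about 0.5 before diluting and spot 3 to 5 microlitres. Photograph on day 2 as well as day 3, since slow spots catch up.

For the repeat, spot the parent, this week's rad52 culture and two fresh isolates on the new plates, plus a leftover old plate if you have one. If all the rad52 samples die only on the new plates, it was the drug. If only the fresh isolates die, it was the culture. If none die even with new MMS, check by PCR that RAD52 is absent, and get a verified strain if it isn't.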